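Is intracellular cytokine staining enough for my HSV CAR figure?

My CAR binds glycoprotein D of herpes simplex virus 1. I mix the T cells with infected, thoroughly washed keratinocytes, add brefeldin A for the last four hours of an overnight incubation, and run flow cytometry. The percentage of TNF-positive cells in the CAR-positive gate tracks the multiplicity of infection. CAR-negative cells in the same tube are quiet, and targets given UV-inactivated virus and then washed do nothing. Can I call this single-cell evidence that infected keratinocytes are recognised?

Not yet. The cytometer tells you which T cells responded, but it cannot tell you what they touched. Glycoprotein D is on the viral envelope, and free particles can activate a CAR directed at an envelope protein. Your keratinocytes release fresh virus overnight, so washing does not settle the matter. The UV control removes productive infection and progeny together, which makes it negative under either explanation.

Leave out the keratinocytes and give the T cells purified virus, from 0.5 to 8 infectious units per cell, plus a virus-free well. Keep your timing and gates unchanged. Include irrelevant-CAR and non-transduced cells, and check that all respond to anti-CD3/CD28. If virus elicits TNF only with your CAR, particles are sufficient. You can then match the virion dose to coculture supernatants by qPCR to see whether they could account for your percentages, though subtraction would be unreliable.

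For the figure, add surface glycoprotein D staining and keratinocyte death relative to control T cells and uninfected targets. Without those, attribute the TNF to cell-bound antigen, particle-bound antigen or both.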